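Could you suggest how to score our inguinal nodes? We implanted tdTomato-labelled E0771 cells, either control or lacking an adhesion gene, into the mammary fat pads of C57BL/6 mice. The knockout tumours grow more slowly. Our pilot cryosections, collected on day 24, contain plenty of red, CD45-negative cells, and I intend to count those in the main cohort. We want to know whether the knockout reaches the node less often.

Collect the main cohort at matched tumour sizes, so slower growth cannot masquerade as reduced spread. Then add CD21/35 and IgD to your stain. In immunocompetent mice, follicular dendritic cells accumulate tumour-derived tdTomato whether or not metastasis has occurred. They are CD45-negative, so your rule would count them and could hide a real knockout effect. Use IgD to locate follicles, and discard the lacy red signal that follows CD21/35-bright networks. Count only intact, nucleated, CD21/35-negative cells whose cytoplasm is filled with tdTomato.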